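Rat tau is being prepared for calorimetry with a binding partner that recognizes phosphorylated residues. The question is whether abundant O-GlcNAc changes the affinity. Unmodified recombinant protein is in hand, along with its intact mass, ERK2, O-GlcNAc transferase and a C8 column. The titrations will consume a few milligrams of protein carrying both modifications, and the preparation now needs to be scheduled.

Final sugar content equals crude content multiplied by the column's enrichment factor. Phosphorylating first multiplies the first term by about 1.4 but reduces the second to about one, probably because mixed phosphoforms conceal the sugar's retention shift. Phosphorylating last preserves enrichment and barely alters total phosphate. So glycosylate, separate on C8, keep the fractions with the greatest mass gain, and reglycosylate and refractionate the rest. Then add ERK2 to the enriched pool. The net benefit is not well measured, so check both factors and phosphate uptake on a little rat tau.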